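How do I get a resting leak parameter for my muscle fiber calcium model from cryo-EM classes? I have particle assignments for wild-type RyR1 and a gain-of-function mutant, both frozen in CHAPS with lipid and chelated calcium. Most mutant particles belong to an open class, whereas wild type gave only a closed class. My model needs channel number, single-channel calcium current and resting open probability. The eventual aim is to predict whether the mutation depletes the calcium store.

Most people would first enter the open particle fraction as the open probability. That could overstate the leak by orders of magnitude and empty your simulated store for the wrong reason. The CHAPS and lipid preparation can itself act as an activator, leaving a sensitized mutant mostly open even when it barely opens in resting bilayers. Closed wild type does not establish neutral conditions, since it may simply resist the bias. Detergent is the probable cause, although that has not been cleanly isolated.

Take open probability from recordings under conditions approximating resting cytosol, including magnesium and ATP. Calculate leak current as channel number × open probability × single-channel calcium current. If openings are too rare to measure well, model a range up to your detection limit.

Use the particles only as a check on direction. Verify the pore assignments and that detergent, buffer, support and processing matched. Then compare both channels in bilayers with 2 mM ATP at 40 nM free calcium. The more active channel should have the larger open fraction, but the values need not agree.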